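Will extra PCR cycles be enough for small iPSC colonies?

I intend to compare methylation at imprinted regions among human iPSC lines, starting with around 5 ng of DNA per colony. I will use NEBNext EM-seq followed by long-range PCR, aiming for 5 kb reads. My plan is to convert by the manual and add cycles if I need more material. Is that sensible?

Change the denaturation before adding cycles. More PCR only recopies the templates you already have. With a few nanograms of long DNA, the manual's 20% formamide at 85 °C gives less library than about 67% at 80 °C, and because it does give a library, people seldom question it.

Take your TET2-oxidized DNA off the cleanup beads in 6.6 µL of elution buffer. Mix in 13.4 µL of formamide, give it 10 minutes at 80 °C and put it straight on ice. Then build the 100 µL APOBEC reaction in that tube, with no purification in between. The enzyme works in the resulting 13% or so formamide, and methylation values match short-read EM-seq well.

The clearest gain is yield. These libraries also have longer reads, wider CpG coverage and fewer duplicates, with slightly less sequencing output, although denaturation may not explain all of that.

Your cells, input and read length are within the established range, so use the 80 °C recipe for every colony.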